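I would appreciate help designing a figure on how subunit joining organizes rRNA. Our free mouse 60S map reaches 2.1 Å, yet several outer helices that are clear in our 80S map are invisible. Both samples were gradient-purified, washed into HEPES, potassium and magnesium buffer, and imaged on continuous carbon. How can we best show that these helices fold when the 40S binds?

Hold the figure until you have excluded preparation damage. Washing away sucrose can disorder a free subunit's periphery while sparing its core and assembled ribosomes, which would mimic folding upon joining, even on carbon. Remake the 60S with about 12% sucrose during concentration and 1.2% at freezing. Compare old and new maps using equal particle counts, both filtered to about 6 Å. Helices that reappear without the 40S point to an artefact. If they remain absent, try somewhat more sucrose before interpreting them, since evidence for the best concentration is sparse.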